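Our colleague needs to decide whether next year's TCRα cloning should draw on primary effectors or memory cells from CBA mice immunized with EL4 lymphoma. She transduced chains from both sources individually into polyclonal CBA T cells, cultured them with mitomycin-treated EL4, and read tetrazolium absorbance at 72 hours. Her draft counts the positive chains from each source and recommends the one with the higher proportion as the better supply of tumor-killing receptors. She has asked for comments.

The recommendation should wait, because these counts measure proliferation against EL4. Chains can confer killing without that response, and perhaps half the killers could be missing. If the losses fall unevenly between sources, the ranking could change.

Rescreen every chain against EL4 and, in parallel, C57BL/6 splenocytes, which share its haplotype. Use a syngeneic tumor and CBA splenocytes as controls. Treat splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C, wash three times, and culture 300,000 with 100,000 responders in round-bottom triplicates for 72 hours. Score the assays separately by ANOVA with Tukey's correction, requiring responses above the chain's own backgrounds and above untransduced and vector-only cells.

Take chains positive in either assay into a 24-hour culture with untreated fluorescent EL4 at 2:1. Stain with propidium iodide and divide dead targets by all targets. Compare the sources by their proportions of chains that outkill control T cells and spare the syngeneic tumor.

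The expected loss rests on little evidence, so also test some double negatives from each source for killing.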